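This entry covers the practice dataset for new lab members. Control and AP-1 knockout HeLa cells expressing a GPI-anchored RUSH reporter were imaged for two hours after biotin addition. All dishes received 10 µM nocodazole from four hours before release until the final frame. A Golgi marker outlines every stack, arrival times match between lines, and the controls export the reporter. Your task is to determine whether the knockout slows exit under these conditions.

1. Check the medium first. Fluorescence decay can hide a sorting defect when microtubule-dependent tubules drain the Golgi. These cells had nocodazole throughout, so that route is unavailable and the usual analysis applies.
2. Sum the reporter signal over all stacks, because each holds part of the cargo.
3. Fit F(t) = A·exp(−t/τ) + C from the peak, since earlier frames mainly reflect arrival.
4. Compare τ between lines across independent experiments, and take the result at face value. A longer knockout τ means slower exit under these conditions.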